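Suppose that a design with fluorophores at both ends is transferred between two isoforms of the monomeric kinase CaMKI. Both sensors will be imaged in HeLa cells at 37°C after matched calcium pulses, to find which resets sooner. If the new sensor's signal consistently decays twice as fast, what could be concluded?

A borrowed tagging design invites caution, since an appendage can interfere with its carrier's contacts unnoticed. A transporter with a degradation tag, for example, can lodge in the wrong compartment of healthy cells, possibly through disturbed trafficking. In CaMKII, a layout tolerated by α appears to impair β assembly. That should curtail phosphorylation between neighbouring subunits and hasten decay, so those sensors must be sized before their responses are interpreted.

This explanation, however, requires a complex that can fall apart. CaMKI works as a single subunit, so the faster decay cannot reflect failed oligomerization, and sizing for holoenzymes would add nothing. Fit each cell's decay, compare time constants across independent transfections, and conclude that the new sensor resets sooner under these conditions.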